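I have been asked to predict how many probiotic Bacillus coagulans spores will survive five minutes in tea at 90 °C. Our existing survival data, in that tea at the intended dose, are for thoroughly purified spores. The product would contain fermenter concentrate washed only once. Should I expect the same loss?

I can't assume so. Crude B. subtilis and B. cereus spores outlast purified ones in dense aqueous suspension at 90–93 °C, though less markedly when grown in liquid. For another species diluted in tea, that is only a risk, of unknown size and direction.

I'll split two independent harvests into once-washed and purified portions, match preheating, storage time and viable counts, and follow survival in the tea through five minutes. If they agree well within our margin, I'll keep the existing prediction. Otherwise I'll predict from once-washed spores, recording that cleanup and keeping it fixed.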